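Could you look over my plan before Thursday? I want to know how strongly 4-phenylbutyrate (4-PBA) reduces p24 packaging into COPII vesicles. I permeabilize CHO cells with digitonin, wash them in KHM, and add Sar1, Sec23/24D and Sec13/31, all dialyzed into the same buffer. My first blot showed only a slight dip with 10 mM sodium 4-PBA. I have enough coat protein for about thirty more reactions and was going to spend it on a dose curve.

A curve run this way could make the drug look weaker than it is. KHM contains about 110 mM acetate, which binds the Sec24 B-site arginines that recognize the carboxylates of export signals and 4-PBA. Your millimolar ligand faces a tenfold excess of a potential competitor.

Run the reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. You can still permeabilize in KHM, but wash and resuspend the cells in the chloride buffer. Dialyze the coat proteins into chloride too, and balance sodium 4-PBA with NaCl at every dose.

Titrate around 10 mM, incubating for 10 minutes at 37°C, and include Sec24D L750W to define complete blockade. Blocking the site lowers vesicle yield, so divide the treated/control ratio for p24 by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that these change together.

The size of acetate's effect on budding is not established. Reserve some reactions to compare both anions at equal ionic strength, each with and without drug.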